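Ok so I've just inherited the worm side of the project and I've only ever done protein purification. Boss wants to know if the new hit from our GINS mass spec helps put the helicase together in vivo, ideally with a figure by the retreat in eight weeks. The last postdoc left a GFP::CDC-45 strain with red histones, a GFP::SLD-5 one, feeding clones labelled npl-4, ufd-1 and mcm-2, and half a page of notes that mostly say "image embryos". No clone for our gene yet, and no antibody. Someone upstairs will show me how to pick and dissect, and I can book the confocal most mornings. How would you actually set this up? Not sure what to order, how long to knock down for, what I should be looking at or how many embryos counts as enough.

I'd film GFP::SLD-5 just after meiosis II. Failed helicase assembly or activation delays chromosome decondensation then, making bound GINS visible. Skip trapping helicase on mitotic chromosomes with npl-4 or ufd-1 RNAi, since either defect can reduce that signal.

- Order RNAi clones for your gene and cdc-45 now, or clone 500 to 1,000 bp into L4440 in HT115. Sequence all clones. Cross in red histones if needed.
- Spend two weeks practising catching meiotic embryos. Feed L4s on 1 mM IPTG plates for 24 to 48 hours at 20°C.
- Compare empty vector, cdc-45 (failed assembly), your gene and, if crossing time allows, an mcm-10 deletion (delayed activation).
- Film the female pronucleus, beside the polar body, every 10 seconds from late meiosis II. Time decondensation and measure chromosomal GFP relative to nucleoplasm. Aim for five to ten embryos per condition in each of three repeats.

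Delayed decondensation without chromosomal GINS supports an assembly role, provided nuclear GFP and licensing (check with tagged MCM) are normal. A delay with persistent GINS suggests failed activation, so confirm that GFP::CDC-45 persists too. If nothing changes, check knockdown by qPCR and try injecting dsRNA.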